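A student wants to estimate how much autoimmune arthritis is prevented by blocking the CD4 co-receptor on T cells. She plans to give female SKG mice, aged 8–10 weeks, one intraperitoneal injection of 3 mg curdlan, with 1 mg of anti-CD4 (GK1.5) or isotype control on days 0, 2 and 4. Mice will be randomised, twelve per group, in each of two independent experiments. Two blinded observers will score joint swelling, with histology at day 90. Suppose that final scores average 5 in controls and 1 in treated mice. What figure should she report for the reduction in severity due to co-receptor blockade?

The arithmetic I can do at once: a fall from 5 to 1 is an 80% reduction in mean score. Before attributing that to co-receptor blockade, though, I need to think about what this particular antibody does in a mouse.

GK1.5 does interfere with CD4 function, but it is a rat IgG2b that engages mouse Fc receptors and complement efficiently, and it is the standard reagent for depleting CD4 T cells. Could depletion be minor at her dose? Roughly 0.1 to 0.5 mg ordinarily removes the great majority of CD4 T cells from blood and lymphoid organs, and she is giving 1 mg three times. I would expect profound depletion within days, lasting for weeks, with slow recovery in adult mice.

Would that be enough to explain the result? SKG arthritis is driven by autoreactive CD4 T cells, and she would be removing them just as curdlan triggers the disease. Cell loss could account for all of the protection. The isotype control does not help, because it neither blocks CD4 nor depletes these cells. Even normal counts at day 90 would not show that the cells were present when it mattered.

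So I would have her report no figure for co-receptor blockade. She can report an 80% lower mean final arthritis score after depleting anti-CD4 treatment, with its confidence interval. To estimate blockade, she needs a non-depleting antibody such as YTS177, or an Fc-silent version of GK1.5, with a matched control. She should confirm that the cells survive by counting them in blood and lymphoid tissue during the first weeks, using a non-competing CD4 clone such as RM4-4 or gating on CD3-positive, CD8-negative cells, since bound antibody can mask CD4 staining.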